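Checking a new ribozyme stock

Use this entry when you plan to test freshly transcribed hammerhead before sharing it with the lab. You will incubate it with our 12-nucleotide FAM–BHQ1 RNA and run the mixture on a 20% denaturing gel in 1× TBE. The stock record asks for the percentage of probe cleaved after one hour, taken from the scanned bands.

1. Incubate 0.5 μM probe with 1 μM ribozyme and 4 mM magnesium chloride at 25 °C for 60 minutes. Include inactive-ribozyme and probe-only tubes so that you can identify bands by position. Brightness is a poor guide, as uncut probe can give over half the product's signal in this gel system.
2. Sample a parallel reaction from time zero until it levels off, and load equal amounts. These lanes calibrate the gel itself, where quenching is probably much weaker than in the tube.
3. Scan unstained, avoid saturation and subtract background, so that intensity tracks the amount in each band.
4. Divide final product intensity by initial uncut intensity to get f. If some probe survives, divide by the uncut intensity lost, since only that portion became product.
5. Calculate 100 × product/(product + f × uncut). Using the measured f matters most. Assuming strong quenching makes good stocks look poor, while omitting f inflates their activity.
6. Confirm that the denominator is similar across lanes, since total probe is conserved. Record the percentage, and remeasure f whenever the probe or gel recipe changes.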